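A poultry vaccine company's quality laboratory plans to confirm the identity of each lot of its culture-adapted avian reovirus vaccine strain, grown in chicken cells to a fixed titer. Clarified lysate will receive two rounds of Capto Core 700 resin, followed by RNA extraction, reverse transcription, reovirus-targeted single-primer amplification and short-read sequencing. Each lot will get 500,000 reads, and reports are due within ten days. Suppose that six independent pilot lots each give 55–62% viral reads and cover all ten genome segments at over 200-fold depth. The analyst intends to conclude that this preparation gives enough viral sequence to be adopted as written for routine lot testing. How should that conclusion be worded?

The avian reovirus genome is about 23.5 kb. At the lowest pilot yield, 55% of 500,000 reads gives 275,000 viral reads, which at 100 to 150 bases each means an average depth of roughly 1,200 to 1,800-fold. The reported depth of over 200-fold on all ten segments fits comfortably within that, allowing for uneven amplification. A consensus sequence needs only a few tens of reads per position, so the viral yield could fall severalfold before identity calls suffered.

Host RNA is the largest competing pool in the lysate, and resin saturation or ribosomes passing through with the virions could let it dominate. However, the pilot percentages already include whatever escaped both rounds. Loss of virus on the resin and amplification bias against particular segments are likewise accounted for in the measured coverage.

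What matters next is whether the pilots represent future lots. Field isolates with variable titers would make that doubtful, but this is one culture-adapted strain, grown in the same cell system to a fixed titer. Six independent lots spanning only seven percentage points show that ordinary production variation is small compared with the available margin. Sequence drift sufficient to defeat priming is implausible in a controlled vaccine seed.

Targeted amplification would be a poor basis for claims about adventitious agents, and errors introduced during amplification could complicate rare variant calls, but the analyst is claiming neither. Purification, library preparation and sequencing take several working days, which fits the ten-day deadline.

The conclusion is sound, and I would state it with confidence: “In six independent lots, the preparation yielded 55–62% viral reads and covered all ten genome segments at over 200-fold depth. At 500,000 reads per lot, it provides sufficient viral sequence for routine identity testing of this vaccine strain and is adopted as written.”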